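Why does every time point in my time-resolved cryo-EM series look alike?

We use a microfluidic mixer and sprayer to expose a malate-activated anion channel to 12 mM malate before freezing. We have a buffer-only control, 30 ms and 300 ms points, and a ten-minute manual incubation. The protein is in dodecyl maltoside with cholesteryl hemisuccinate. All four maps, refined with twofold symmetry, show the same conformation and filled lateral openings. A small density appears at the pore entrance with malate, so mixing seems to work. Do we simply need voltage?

Check your additive first. Cholesteryl hemisuccinate (CHS) can park its sterol in a lateral opening and bind the malate-coordinating arginines through its succinate. That appears to hold the channel in lipid-plugged states. Micelles concentrate CHS around the protein, so it can persist against millimolar malate even after long incubation. Your entrance density does not show that malate reached the activating site.

1. Search your current maps for sterols whose head groups contact the likely binding residues.

2. Make fresh protein with CHS left out from extraction onward. This is the step that matters most. Hold other conditions fixed as far as possible. Extraction in dodecyl maltoside followed by exchange into lauryl maltose neopentyl glycol (LMNG) can work. Collect both the buffer control and the long malate incubation, so that you can separate ligand effects from CHS removal.

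3. Drop the twofold symmetry, which smears asymmetric lipids, and classify on the pore and lateral openings. Give old and new datasets equal effort. Unplugged particles may be a minority with backbones only about an ångström away, so judge by pore contents and side chains.

4. Identify what remains inside. Chains of 16–18 carbons point to phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, but cannot locate it.

5. Calculate pore radii with the modeled lipids included and then deleted. This separates a plug from a protein constriction. Bare chloride needs a radius of about 1.8 Å.

6. Check proposed contacts by mutagenesis and patch clamp, and simulate permeation under voltage. A wide pore may still need to rearrange before it conducts.

The explanation rests on overlapping sites in a single channel, and lipid gating in native membranes is unproven. For now, report only that you detected no conformational response with CHS present. If its removal makes no difference, move to bilayers and voltage.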